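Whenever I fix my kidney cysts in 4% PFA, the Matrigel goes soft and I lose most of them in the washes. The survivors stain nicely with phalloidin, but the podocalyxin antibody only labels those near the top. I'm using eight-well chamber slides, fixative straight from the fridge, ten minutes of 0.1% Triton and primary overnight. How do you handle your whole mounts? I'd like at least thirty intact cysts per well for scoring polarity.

I'd start by warming the fixative. Cold softens Matrigel and PFA loosens it further, which explains the losses. The staining gradient is probably poor antibody penetration, since the much smaller phalloidin gets through.

- Plate thinly, using about 30 to 50 µL of gel per well over a thin precoat. Aim for 100 or so cysts, leaving room for losses and exclusions.
- Rinse with warm PBS containing calcium and magnesium. Add 4% PFA warmed to 37°C and leave for 20 to 30 minutes at room temperature.
- Wash three times for ten minutes in PBS with 100 mM glycine. Pipette by hand from one corner, always leaving a little liquid over the gel.
- Permeabilize in 0.5% Triton for 30 minutes, then block for one to two hours in 5 to 10% serum with 0.2% Triton.
- Give the primary 24 to 48 hours in 150 to 200 µL of block. Use a humid box at room temperature to keep the gel firm, with 0.02% azide to prevent growth.
- Wash three or four times for 30 minutes, add secondary with phalloidin and DAPI overnight, and wash again. Image in the chambers if they have coverglass bottoms, or mount with a spacer.

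On the first slide, try a couple of wells with 0.1% glutaraldehyde added to the PFA. It holds Matrigel together much better, but adds autofluorescence and can mask epitopes, so quench with fresh 1 mg/mL sodium borohydride and compare the podocalyxin signal. Counting the same fields before fixation and after washing will show whether you need it.

If deep cysts still won't label, release live cysts with cold cell recovery solution, fix promptly and stain in suspension, using BSA-coated tubes and wide-bore tips. Penetration is much better, though some lumens may collapse.

Score polarity only at depths where the antibody works reliably, or unstained cysts will be counted as abnormal.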